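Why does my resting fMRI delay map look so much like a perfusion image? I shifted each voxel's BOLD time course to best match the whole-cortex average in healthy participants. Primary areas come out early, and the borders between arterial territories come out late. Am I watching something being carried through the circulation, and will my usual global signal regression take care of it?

First compare your map with one made under a synchronous trigger. Run a wide-field reversing checkerboard, 6 seconds on and 24 off, and find each activated voxel's best shift against the activated region's mean. Center both maps, correlate their shared voxels, and test the Fisher-transformed correlations across participants. Visual neurons respond within about 0.1 seconds of one another, so agreement means your pattern can form without anything traveling.

The likeliest explanation is that late regions have slower local hemodynamic responses, perhaps because their small vessels are sparser. Response timing varies by seconds, against roughly half a second for arterial arrival. The two probably covary, which would explain the resemblance to perfusion.

Regression won't take care of it, even with voxelwise shifts, because individual network signals carry similar delays. Correct for regional timing, using your map as an approximation, before claiming neural propagation.

Not every lab finds the same thing, so do run the comparison. Transport still adds delay in veins and sinuses, and arterial disease can prolong both arrival and response.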